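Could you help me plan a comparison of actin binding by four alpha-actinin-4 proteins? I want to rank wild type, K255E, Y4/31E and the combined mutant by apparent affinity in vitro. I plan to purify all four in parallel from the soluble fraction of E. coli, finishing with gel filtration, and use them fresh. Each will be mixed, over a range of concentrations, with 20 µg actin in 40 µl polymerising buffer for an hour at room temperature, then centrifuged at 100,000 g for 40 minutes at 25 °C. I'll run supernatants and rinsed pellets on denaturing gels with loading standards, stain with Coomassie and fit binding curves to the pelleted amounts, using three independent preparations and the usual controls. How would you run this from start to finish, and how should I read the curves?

Following the protein from the lysate onwards, the first loss is to the insoluble fraction. That costs yield, but shouldn't bias a comparison of folded dimers. Collect the same dimer peak for each variant in the same buffer, and check for clipping, since losing the amino-terminal tail would remove the Y4/31E substitutions.

Aggregates could then pellet and mimic binding, particularly with K255E. To reorder the variants, they would have to rival the differences in bound protein, which is unlikely in fresh, gel-filtered material. Some free dimer will also sediment through such a short liquid column. No-actin tubes at each concentration measure both contributions.

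The more relevant concern is that binding drains the free pool. Your actin is about 12 µM, giving roughly micromolar concentrations of sites, so a tight binder may be almost entirely pelleted at low inputs. Curves plotted against added protein would then understate affinity differences. Your supernatant gels solve this, provided their bands remain measurable.

I would pre-clear each protein at 100,000 g, measure its concentration afterwards, and titrate roughly 0.05–10 µM dimer into polymerised actin, keeping salt and calcium or EGTA identical. After incubating and spinning, remove supernatants promptly, rinse briefly without resuspending, and dissolve the pellets completely. Keep bands within the standards' linear range, and check that pellet plus supernatant recovers the input. Subtract the no-actin background and normalise to pelleted actin.

The plan should give you a sound ranking. Fit bound against measured free protein, or use a quadratic binding equation, for each preparation. Lower apparent Kd means tighter binding, while the plateau reports capacity and should be compared separately. Because these dimers also crosslink filaments, the values include avidity. I would expect K255E to bind more tightly than wild type. If two variants both leave undetectable supernatant bands at low inputs, repeat those with less actin before ranking them.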